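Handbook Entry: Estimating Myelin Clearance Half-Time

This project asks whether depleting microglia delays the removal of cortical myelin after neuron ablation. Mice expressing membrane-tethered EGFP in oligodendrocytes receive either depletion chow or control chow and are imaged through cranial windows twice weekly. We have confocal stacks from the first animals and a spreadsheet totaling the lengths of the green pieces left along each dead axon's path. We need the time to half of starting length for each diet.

The spreadsheet totals confocal pieces from axonless sheaths, so it may omit dim membrane connecting them and make clearance look too fast.

1. Collect new series, including baselines, with two-photon excitation at 920 nm, which can detect those connections.
2. Trace through faint membrane, because it has not been cleared. Exclude only shortened ends and signal-free gaps exceeding about 1.5 µm.
3. Find when 100 × current length / baseline length reaches 50, which gives the half-time.
4. Mark existing half-times as probably too short. The bias is unmeasured, so check both modes together under each diet.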